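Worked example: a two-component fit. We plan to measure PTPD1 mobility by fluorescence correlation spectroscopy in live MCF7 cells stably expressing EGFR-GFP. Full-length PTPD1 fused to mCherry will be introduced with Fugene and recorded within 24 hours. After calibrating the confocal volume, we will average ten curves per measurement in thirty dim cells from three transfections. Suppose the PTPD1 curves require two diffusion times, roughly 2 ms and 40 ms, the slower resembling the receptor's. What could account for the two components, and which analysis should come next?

Let's follow one PTPD1 molecule. It is made in the hours after transfection, its mCherry matures, and it wanders through the cytoplasm as a fusion of roughly 160 kDa. If we assume a beam radius of 0.25 microns, a 2 ms crossing gives roughly 8 square microns per second, reasonable for a large cytosolic protein. Then its FERM domain or another binding region engages something at a membrane or the actin cortex. A 40 ms crossing gives roughly 0.4 square microns per second, which fits membrane diffusion or transient binding. If it stays anchored, it bleaches and drops out of our curve.

Could the tag be holding it back? We would need a twentyfold slowdown, which by size alone means roughly 8,000 times the mass. Such aggregates would give conspicuous bursts. mCherry is largely monomeric, and in dim cells within a day of transfection it has little opportunity to accumulate in aggregates or lysosomes, so tag-driven trapping is unlikely to explain a substantial slow fraction. Its flickering is mostly submillisecond and belongs in a separate dark-state term.

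As our molecule crosses the spot, EGFR-GFP is crossing too. With both lasers on, green emission leaking into the red channel could lend it the receptor's diffusion time. That needs green to be much brighter than red, and we can settle it by confirming that the slow component persists with only mCherry excited.

Our likeliest reading is therefore a fast cytosolic pool and a slow membrane-associated or complexed pool, possibly bound to EGFR. Similar speeds alone don't show that two molecules travel together, so we should next run two-colour fluorescence cross-correlation between PTPD1-mCherry and EGFR-GFP, with a non-interacting pair and a tandem fusion setting the floor and ceiling. Slow cross-correlation above the bleed-through level would support a shared complex, while its absence would favour independent membrane or cytoskeletal binding.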